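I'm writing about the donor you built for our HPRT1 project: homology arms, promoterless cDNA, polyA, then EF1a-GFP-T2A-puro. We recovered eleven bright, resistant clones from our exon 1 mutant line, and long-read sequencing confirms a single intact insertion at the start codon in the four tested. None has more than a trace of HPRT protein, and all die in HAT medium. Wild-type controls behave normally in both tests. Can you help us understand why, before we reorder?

My best bet is a flaw in the donor design: the strong EF1a cassette is suppressing the adjacent HPRT1 promoter, which the polyA between them need not prevent. GFP and puromycin report only EF1a activity, so they never selected for HPRT expression. This layout works at some loci, so the cause needs confirming, but don't reorder it unchanged.

Run RT-qPCR for the knock-in transcript against wild-type HPRT1, with a no-RT control, and consider these causes in order.

- Cassette interference would give low RNA. Excise EF1a-GFP-T2A-puro with two guides, sparing the cDNA's polyA, then sort GFP-negative cells and retest. Restored protein confirms it and gives you usable cells.
- The intronless cDNA may express poorly, since HPRT1's early introns support expression. Suspect this if RNA stays low after excision, and add an intron. Also check that the original mutation spares the promoter and, in a female line, that you targeted the active X.
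- Normal RNA suggests a translation or coding error, which sequencing against the design would miss. Check your reads for upstream ATGs, Kozak context and the reference coding sequence.

If you want a cDNA with a marker, reorder it as cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. GFP then depends on the same transcript as HPRT. Pilot it in your mutant line, checking that green cells have near wild-type protein and survive HAT before cloning.

If the mutation is small, I'd skip the cDNA and repair exon 1 directly with Cas9 and a roughly 120-base oligo, starting HAT after five to seven days. That retains native regulation and selects for function. For a larger lesion, use a marker-free genomic donor. Wean survivors through HT medium for a few passages, because aminopterin lingers.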